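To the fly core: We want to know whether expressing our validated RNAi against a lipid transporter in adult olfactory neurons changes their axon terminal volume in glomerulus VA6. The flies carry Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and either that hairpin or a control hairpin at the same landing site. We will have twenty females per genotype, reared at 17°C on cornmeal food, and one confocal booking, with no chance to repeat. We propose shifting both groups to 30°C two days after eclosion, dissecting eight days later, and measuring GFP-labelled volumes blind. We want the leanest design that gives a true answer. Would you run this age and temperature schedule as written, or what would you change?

The slowest step here is probably loss of existing transporter. GAL80ts repression lifts within about a day at 30°C, and a protein with a half-life of one or two days would then fall to a tenth or less by dissection, given efficient silencing. That leaves several days of substantial knockdown. GFP starts accumulating on the same schedule, and a week is ample to label axons only a few hundred micrometres long.

At the other end, I wonder whether the shift comes too early. Two days at 17°C amount to roughly one at 25°C, when glomeruli are still plastic. But axon targeting finished in the pupa, and induction plus protein turnover puts substantial depletion another two or three days later. The manipulation is therefore adult, as the question requires. Developmental leak should be small at 17°C, so I would not divide twenty flies to make an unshifted group.

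Heat can itself alter terminals and accelerate ageing, but both genotypes get the same exposure, and ten-day-old flies are not yet old. Food odours reaching VA6 are likewise shared. Each genotype carries two UAS constructs, with the hairpins at one landing site, so competition for GAL4 should not dim one group selectively. Losing a lipid transporter could alter membrane marker brightness, though the outline of a compact, strongly labelled glomerulus should tolerate modest differences.

Finally, if volume varies by about 15% between animals, twenty per genotype gives a standard error on the difference near 5%. A change of roughly 14% should be detectable, and a few lost dissections would barely move that limit.

I would run the schedule as written: rear at 17°C, shift both groups to 30°C two days after eclosion, dissect eight days later and measure blind. I am fairly confident this will give a true answer for any moderate or large change in terminal volume.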